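"The digestion went to completion, so everything was counted." That inference can fail when transfer RNA is broken down for mass spectrometry. Some elaborately modified uridines end up partly as an unidentified heavier compound, probably formed as the enzymes cut, and escape measurement. More generally, a process can finish its job while also changing the thing being studied.

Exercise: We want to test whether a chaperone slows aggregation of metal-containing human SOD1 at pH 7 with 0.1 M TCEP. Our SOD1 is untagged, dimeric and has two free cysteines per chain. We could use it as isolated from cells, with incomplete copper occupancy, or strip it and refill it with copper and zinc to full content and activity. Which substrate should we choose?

Solution: Refilling is another process judged solely by completion, and active catalysts can modify neighboring groups along the way. Copper matches the digestion mixture, cysteine matches the susceptible uridine, and full activity offers the same false comfort as a finished digest. The likeness is one of pattern only.

What is known for SOD1 is that refilling can irreversibly oxidize cysteine despite full metal content and activity. The product may not aggregate where cell-metalated protein does, probably because of this modification. The chaperone would then have nothing to inhibit.

Choose the as-isolated protein, report its occupancy, and confirm that it aggregates alone when shaken with a Teflon bead at 37 °C, typically after 10 to 35 hours. Before treating refilled protein as merely a better-loaded equivalent, require matching maleimide-PEG labeling, and check that any added resistance disappears when its metals are removed.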